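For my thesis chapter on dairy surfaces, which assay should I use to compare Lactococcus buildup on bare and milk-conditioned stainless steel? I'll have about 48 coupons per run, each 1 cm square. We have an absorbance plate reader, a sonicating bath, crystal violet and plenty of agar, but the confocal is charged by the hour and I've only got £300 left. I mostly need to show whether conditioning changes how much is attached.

Use sonication and plate counts. Crystal violet stains milk protein, so conditioning alone could look like extra buildup.

Per run, I'd use 20 inoculated and four sterile coupons per surface, repeating with three independent cultures. Rinse gently, sonicate each for five minutes in 5 mL of saline, vortex for 30 seconds and plate dilutions on glucose M17 at 30 °C. Compare log CFU/cm², treating runs as your replicates.

First try two, five and ten minutes of sonication on both surfaces, choosing the shortest that gives maximum recovery. Vortex with glass beads if recovery is poor.

If you need total biomass, add crystal violet with sterile conditioned blanks. Spend the £300 imaging a few coupons before and after sonication to check that both surfaces release cells equally.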